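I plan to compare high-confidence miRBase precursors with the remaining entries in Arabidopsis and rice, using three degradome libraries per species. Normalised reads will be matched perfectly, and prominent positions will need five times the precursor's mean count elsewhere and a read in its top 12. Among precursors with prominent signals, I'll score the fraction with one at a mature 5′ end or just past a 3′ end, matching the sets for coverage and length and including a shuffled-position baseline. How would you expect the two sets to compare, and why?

Degradome libraries capture the 5′ monophosphate ends of uncapped, usually polyadenylated RNA. DCL1 cuts at the boundaries of the miRNA duplex, so downstream processing remnants can begin at a mature 5′ end or one nucleotide past a 3′ end. Your scoring positions fit that chemistry, and a precisely processed hairpin should concentrate reads there.

The fivefold cutoff could admit random decay fragments, particularly on sparsely covered precursors where a few reads greatly exceed the mean. To create a false difference, though, those fragments would have to hit the few annotated boundaries preferentially in one set. Matching coverage and length largely equalises the opportunities, and the shuffled baseline measures chance hits. Changing the cutoff will move the absolute percentages, but is unlikely to reverse the ranking.

There is also some dependence between annotation and test, because high-confidence entries were selected partly for consistent small-RNA ends. Degradome remnants are largely separate evidence, however. Mature miRNAs would have to contaminate the libraries substantially to explain the result, which poly(A) selection makes unlikely, and they would not produce signals just past a 3′ end.

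I would expect a clearly higher supported fraction among high-confidence precursors in both species, well above the shuffled baseline. They are enriched for real, precisely cut DCL1 substrates with correctly annotated ends. The remainder mixes real but poorly documented miRNAs with imprecisely processed hairpins, siRNA loci and misannotations, so it should score lower while probably still exceeding chance. Coverage matching may narrow the gap by removing the expression advantage. An individual precursor lacking support is not thereby false, since its remnants may be short-lived or poorly captured.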